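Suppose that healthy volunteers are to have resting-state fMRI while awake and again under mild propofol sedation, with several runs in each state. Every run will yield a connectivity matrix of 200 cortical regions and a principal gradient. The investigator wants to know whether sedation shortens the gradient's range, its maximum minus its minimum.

Most people would run BrainSpace's MATLAB defaults (normalized angle kernel, 10% density, alpha 0.5) and stop. In coarsely parcellated macaques, these miss a narrowing under light propofol that cosine or higher density detects, while alpha changes no conclusions. Humans may differ, so vary all three. Prespecify a primary analysis, then run the defaults, cosine at 10%, normalized angle at 50% and 90%, and alpha 0.1 and 0.9. Before calling any more sensitive, compare state differences divided by within-subject scan-to-scan standard deviation in low-motion, well-connected scans. For these volunteers, report all six analyses.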